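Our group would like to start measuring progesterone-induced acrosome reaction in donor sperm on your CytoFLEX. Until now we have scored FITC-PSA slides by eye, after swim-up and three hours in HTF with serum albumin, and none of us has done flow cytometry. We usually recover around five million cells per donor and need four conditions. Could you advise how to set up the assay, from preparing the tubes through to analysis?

I'd use FITC-PNA with propidium iodide (PI) on unfixed sperm. Capacitate as usual, then divide into four 200 µl tubes, each containing about a million cells: matched DMSO, 10 µM progesterone, your test condition and 10 µM A23187 as positive control. Reserve some cells for unstained and single-stain controls, using ionophore-treated sperm for PNA and heat-killed for PI.

Stimulate for 30 minutes at 37°C, adding PNA (5 µg/ml) and PI (2 µg/ml) for the last ten. Run unwashed at low speed, using 525/40 and 690/50 filters, and collect 10,000 sperm.

Compensate, gate sperm and singlets, then report the PNA-positive percentage of PI-negative cells, minus the DMSO value. Unlike on your slides, reacted cells are the bright ones. Progesterone responses are often only 5 to 15 points, so score slides alongside initially. If the DMSO tube's PI-negative percentage falls well below its motility, check microscopically for clumps, since live sperm can agglutinate in capacitating medium and be gated out.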